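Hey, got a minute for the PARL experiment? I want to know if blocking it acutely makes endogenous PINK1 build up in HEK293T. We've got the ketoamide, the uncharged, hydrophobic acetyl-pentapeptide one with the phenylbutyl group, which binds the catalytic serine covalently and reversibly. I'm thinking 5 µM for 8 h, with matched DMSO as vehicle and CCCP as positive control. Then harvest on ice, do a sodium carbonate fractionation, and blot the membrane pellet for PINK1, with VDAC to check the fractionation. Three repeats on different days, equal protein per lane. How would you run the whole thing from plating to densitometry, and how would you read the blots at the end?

I'd start with what differs between lanes besides PARL activity. CCCP strands PINK1 at the outer membrane, whereas PARL inhibition lets import proceed, so the two pools might survive carbonate extraction differently, and VDAC wouldn't reveal that. Uncleaved PINK1 keeps its transmembrane segment, so I expect enough to pellet, but I'd save input and supernatant to check.

Could the compound simply depolarise mitochondria? An uncharged peptide is an unlikely protonophore, and parallel TMRE wells would settle it. Could inhibition reverse during harvest? Slow dissociation on ice, followed by alkaline extraction, leaves little opportunity for cleavage.

I'd plate one 10 cm dish per condition to reach about 80% confluence, then treat for 8 h with 5 µM ketoamide, DMSO or 10 µM CCCP, matching solvent throughout. I'd scrape into cold PBS, homogenise in isotonic buffer with protease inhibitors, clear nuclei and collect membranes. After 30 minutes on ice in fresh 0.1 M sodium carbonate, around pH 11.5, I'd spin at 100,000 g for 30 minutes. I'd dissolve pellets in SDS, measure protein by BCA and run about 30 µg on a 10% gel, probing for PINK1, VDAC and a soluble marker such as HSP60. From unsaturated images, I'd normalise background-subtracted PINK1 to VDAC, checked against total protein, and compare within each day. If vehicle is near background, I'd report signal relative to CCCP instead of an unstable fold change.

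I expect little PINK1 with DMSO, a strong band around 63 to 66 kDa with CCCP, and accumulation with ketoamide, probably weaker and possibly including a slightly smaller form lacking the presequence. The 52 kDa PARL product is normally degraded, so its absence says little. Increased uncleaved PINK1 in pellet and input, with TMRE preserved, would support buildup through PARL inhibition. If only CCCP works, I'd check PGAM5 processing to confirm the inhibitor reached PARL.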